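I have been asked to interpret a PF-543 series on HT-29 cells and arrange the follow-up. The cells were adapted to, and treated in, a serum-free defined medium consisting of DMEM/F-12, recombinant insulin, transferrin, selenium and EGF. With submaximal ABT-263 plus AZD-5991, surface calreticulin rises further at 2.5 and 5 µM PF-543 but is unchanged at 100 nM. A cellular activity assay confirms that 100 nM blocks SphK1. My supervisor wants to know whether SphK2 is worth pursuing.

The priority is to test SphK2 genetically, because blocking SphK1 alone has failed to enhance the signal. I would distrust that reading if the cells had been treated in ordinary FBS, whose sphingosine-1-phosphate may stand in for what the inhibited enzyme no longer makes. These cultures had no serum, and none of the listed ingredients supplies that lipid. A delipidated-serum comparison has no purpose here, and I can read the curve as it stands.

I'll deplete SphK2 with two independent reagents, verify the loss, and keep the present medium. Control and depleted cells will receive the mimetics with vehicle, 100 nM or 5 µM PF-543 for 20–24 hours, alongside unstimulated wells. For each population, I'll divide the combination signal by the signal from mimetics alone.

If depletion itself reproduces the high-dose effect, SphK2 is implicated. If it makes 100 nM effective, both isoforms probably need blocking. If enhancement still requires micromolar drug without SphK2, I'll suspect another target. I'll tell my supervisor that SphK2 is worth pursuing.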